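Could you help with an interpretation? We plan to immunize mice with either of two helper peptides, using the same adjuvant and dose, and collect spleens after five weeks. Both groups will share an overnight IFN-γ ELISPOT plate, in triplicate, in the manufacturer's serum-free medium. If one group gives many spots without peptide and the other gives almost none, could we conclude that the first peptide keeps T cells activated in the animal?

Most reviewers would ask about general inflammation from the adjuvant, but both groups get the same dose, so that alone would hardly explain the difference.

My concern is that you would be reading a sample's original state from a baseline taken after handling. If handling delivers the stimulus, untreated samples respond as well. Neurons in fresh brain slices pull receptors inside before any drug is applied, probably because slicing releases the natural peptide, and the drug's effect then looks smaller.

Your cells spend a night in a proprietary mixture that may contain albumin or other proteins. Such medium can itself stimulate cells primed by one immunogen and leave the next group silent. Cross-reactivity is the probable reason, although no ingredient has been identified. You could therefore report persistent activation that really began on the plate, and underestimate recall by subtracting it.

Before concluding anything, run each mouse's cells in both that medium and base RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, pyruvate and penicillin-streptomycin. Splenocytes need no serum or substitute for up to 24 hours. Include no-peptide, irrelevant-peptide and matching-peptide wells. Background that persists in both media makes your interpretation more plausible, though unproven. If it disappears in RPMI while recall survives, report it as medium-dependent and use RPMI for both groups.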